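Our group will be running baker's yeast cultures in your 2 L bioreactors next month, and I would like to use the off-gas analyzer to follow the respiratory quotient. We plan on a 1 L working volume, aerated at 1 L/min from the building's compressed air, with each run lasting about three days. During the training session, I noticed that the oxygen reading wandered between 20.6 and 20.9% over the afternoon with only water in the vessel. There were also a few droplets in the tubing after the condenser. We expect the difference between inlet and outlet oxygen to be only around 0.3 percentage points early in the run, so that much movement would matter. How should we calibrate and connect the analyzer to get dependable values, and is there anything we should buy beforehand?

Dry the sample gas and measure inlet air regularly through the same analyzer. Moisture is the likeliest cause, since 1.5% water vapor lowers 20.9% oxygen to 20.6%.

1. Connect the condenser to a catch bottle, hydrophobic filter, dryer and analyzer, in that order. Keep sample flow constant and vent the excess to avoid pressure changes.
2. Warm up the analyzer for several hours. Calibrate at operating flow with nitrogen, dry air and a certified mixture, such as 2% carbon dioxide and 18% oxygen.
3. Switch to dried inlet air every 30 to 60 minutes, let the reading settle, and interpolate to correct drift.
4. Repeat the water test overnight, aiming for agreement within 0.02 percentage points. If it still wanders, feed cylinder air directly. Continued drift implicates the analyzer, temperature or barometric pressure, while a steady reading implicates the supply or tubing.

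Buy the calibration gases, spare filters, a timed three-way valve and a Nafion dryer with dry purge gas, or a sample gas cooler. Avoid silica gel and molecular sieves, which retain carbon dioxide.

Calculate outlet flow using the inert gas balance, because assuming equal flows biases RQ. Early on, aerating at 0.5 L/min will roughly double your signal, provided dissolved oxygen stays above about 30%.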